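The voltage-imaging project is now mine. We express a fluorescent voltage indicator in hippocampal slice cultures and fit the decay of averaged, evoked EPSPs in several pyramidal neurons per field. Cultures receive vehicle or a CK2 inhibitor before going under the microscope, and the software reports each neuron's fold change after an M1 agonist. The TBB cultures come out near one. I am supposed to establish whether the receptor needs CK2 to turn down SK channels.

A camera still measures EPSP decay, so it inherits the electrode's ambiguity. Inhibiting CK2 can draw out the EPSP before any agonist is added, even when SK channels are already blocked. A fold change near one could therefore mean that decay had little scope to lengthen, with SK inhibition fully intact. The software divides away the evidence, and imaging more neurons will not restore it.

First I will export absolute time constants. Since experience differs among labs, I will also image a 30-minute TBB wash-in on untreated cultures, then on others bathed in apamin. Slowing in apamin would make our apparent block inconclusive.

The deciding experiment needs voltage clamp. In sister cultures pretreated with vehicle, TBB or TMCB, I will use perforated patch with sodium and KCNQ currents blocked, evoking tails with 100 ms pulses from −50 to +10 mV. Each cell gets baseline, agonist and 100 nM apamin measurements, giving F = (I_agonist − I_apamin)/(I_baseline − I_apamin). I will credit CK2 if both inhibitors bring F nearer 1 than vehicle, remembering that somatic recordings could miss events in spines.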